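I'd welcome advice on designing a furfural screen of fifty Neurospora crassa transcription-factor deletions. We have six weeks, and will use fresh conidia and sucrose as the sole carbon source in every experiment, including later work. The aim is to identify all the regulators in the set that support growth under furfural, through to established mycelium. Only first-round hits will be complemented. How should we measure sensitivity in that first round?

Carbon source can shift furfural tolerance, but you're holding it constant from start to finish, so that needn't trouble you. What should shape the design is that you want a complete list and each candidate gets only one chance to join it.

Growth has several parts, and any single readout weights some more than others. Used as a gate, it quietly narrows the question to whatever it happens to detect.

If you choose microplates for their speed, you risk concluding that a needed regulator does nothing. Wild-type-looking absorbance curves can come from Neurospora deletions that are markedly furfural-sensitive on agar. We don't know the mechanism, and the few examples don't tell us whether regulators behave this way.

Make the first round a test in both formats, so that optical density never eliminates a strain by itself. Try wild type at 0, 15, 30 and 60 mM in each, and carry forward a moderate and a strong dose. In liquid, read every 15 minutes for about 20 hours, and keep lag and endpoint inhibition apart. On agar, use equal inocula, three independent replicates and concurrent wild type. Record the delay, then fit radial extension over several days.

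Calculate S as the mutant's treated-to-untreated rate ratio divided by wild type's. Values below one, beyond wild-type scatter, indicate sensitivity. Advance strains that are reproducibly sensitive on any measure, count their germinated conidia at four and six hours, and complement each in the format that exposed it.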